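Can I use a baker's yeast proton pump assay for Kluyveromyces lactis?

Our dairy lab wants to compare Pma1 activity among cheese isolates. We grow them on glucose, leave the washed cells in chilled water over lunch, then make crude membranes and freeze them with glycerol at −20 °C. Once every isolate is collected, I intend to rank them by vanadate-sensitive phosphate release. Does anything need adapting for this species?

Change the schedule before adapting the chemistry. In baker's yeast, expect an hour in cold water to leave only about a fifth of Pma1 activity, because glucose starvation downregulates the pump. Freezer storage costs around half, glycerol notwithstanding. After both, the pump can be undetectable while oligomycin-sensitive enzymes still give a convincing vanadate response. You could end up ranking your isolates by background.

Process a few isolates at a time, directly from glucose medium, and assay each on the day you break the cells. Include fresh, unstarved baker's yeast membranes as a positive control. Give every preparation replicate wells without inhibitor (T), with 400 µM vanadate (V) and with 40 µM oligomycin (O). Calculate Pma1 from the rates as (T − V) − (T − O), and call anything within replicate scatter undetectable.

Those losses are not established for K. lactis, and the subtraction fails if its background transporters resist oligomycin. Check the handling effects by splitting one culture into starved and unstarved halves, then assaying each half's membranes both fresh and thawed.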